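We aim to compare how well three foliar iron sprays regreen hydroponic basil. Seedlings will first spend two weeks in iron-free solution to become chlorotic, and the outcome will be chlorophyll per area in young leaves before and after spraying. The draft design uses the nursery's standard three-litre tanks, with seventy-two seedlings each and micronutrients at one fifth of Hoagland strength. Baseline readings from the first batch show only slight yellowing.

Spray comparisons will wait until baseline chlorosis is clear, because nearly green leaves leave little recovery to measure. In iron-starved Arabidopsis, manganese and zinc taken up by induced transporters apparently contribute to yellowing, and either crowding or diluting both metals lessens it. Our draft does both. We will restore these metals to full strength and pilot seven, thirty and seventy-two seedlings per tank, since the effect is unconfirmed in basil. The density giving the largest chlorophyll deficit against matching iron-fed tanks will be used for every spray, with tanks as replicates.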